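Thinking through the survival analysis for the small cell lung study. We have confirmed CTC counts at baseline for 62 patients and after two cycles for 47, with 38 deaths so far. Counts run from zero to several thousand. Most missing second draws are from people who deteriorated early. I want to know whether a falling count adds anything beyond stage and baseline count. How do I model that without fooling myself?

I'll use a landmark Cox analysis, starting the clock at the scheduled second draw, around six weeks, and including only patients alive and sampled by then. That avoids crediting a falling count with the survival needed to measure it. My conclusion will apply only to people well enough to be redrawn.

Some of the 38 deaths belong to the 15 without second draws, so I can afford about three parameters. The base model gets stage and log2(baseline count + 1), and I'll add log2(second count + 1). With baseline included, that is equivalent to adding log change, and it handles zeros better than percentage decline. One likelihood ratio test answers the question, alongside the hazard ratio, its interval and the bootstrap-corrected gain in concordance. I won't search for cutoffs, but I'll check proportional hazards and whether the largest counts drive the fit.

The 15 need separating into those who died before the landmark, whom I'll describe without imputing, and those alive but unsampled. For the latter, I'll run a sensitivity analysis using multiple imputation that includes outcome, then shift the imputed counts upward to reflect deterioration. Baseline prognosis can be analyzed separately in all 62.

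First I need to count the deaths after the landmark. If there are only 20 to 25, I'll call this exploratory, check it with ridge shrinkage and treat a wide interval as inconclusive.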